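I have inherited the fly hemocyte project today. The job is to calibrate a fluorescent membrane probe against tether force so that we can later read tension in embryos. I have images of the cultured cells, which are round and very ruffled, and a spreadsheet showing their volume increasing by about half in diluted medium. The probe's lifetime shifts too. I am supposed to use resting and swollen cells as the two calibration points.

I need two different tensions, and so far I only know that I have two different volumes. Taking 1.5 to the two-thirds power gives about 1.3, so the cells need 30% more apparent area. Those ruffles might release that much without any persistent increase in tension. Picking slacker cells would not guarantee a wider range, either.

The lifetime shift cannot settle this. The probe might be responding to curvature or another osmotic effect, and using it to validate its own standard would be circular.

My doubt comes from neutrophil-like cells, where unfolding is an inference and not every group sees the same response. I will therefore test hemocytes myself, recording force, volume and lifetime in individual cells on both sides of the dilution. Another dish will get ordinary medium. The squared force ratio will give me the fold change in apparent tension, provided bending rigidity holds steady.

If that stays close to one, I will dilute stepwise until force climbs, discarding leaky cells. Only a condition with a measured increase can become my upper calibration point.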